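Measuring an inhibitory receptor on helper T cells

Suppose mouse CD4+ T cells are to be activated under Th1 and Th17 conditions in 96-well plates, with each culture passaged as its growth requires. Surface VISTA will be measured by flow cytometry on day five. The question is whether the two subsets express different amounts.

Unequal splitting could masquerade as a subset difference. Activated mouse CD8+ cells lose surface VISTA within a day of dilution below about 3 × 10⁶/mL in these plates. For CD4+ cells the effect is unestablished and needs checking. Divide a VISTA-positive batch of each subset, leaving half at that density in its own medium and diluting half as intended. Compare staining above background after 24 hours and at the endpoint. If both halves remain equally and clearly positive, split normally to matched densities. If the diluted half dims, culture both subsets dense.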